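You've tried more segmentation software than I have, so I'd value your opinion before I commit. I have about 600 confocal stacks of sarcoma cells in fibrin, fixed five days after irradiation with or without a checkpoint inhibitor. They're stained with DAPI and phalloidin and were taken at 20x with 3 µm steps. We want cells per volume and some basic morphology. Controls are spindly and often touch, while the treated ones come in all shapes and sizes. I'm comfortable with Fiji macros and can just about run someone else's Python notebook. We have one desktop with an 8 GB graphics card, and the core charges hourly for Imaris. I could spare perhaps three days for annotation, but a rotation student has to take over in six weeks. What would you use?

I'd use Cellpose for segmentation and a Fiji macro with MorphoLibJ for measurements. It handles varied shapes, runs on 8 GB if you tile or downsample, and is easy to hand over.

Segment whole cells using phalloidin and DAPI together, because irradiation plus checkpoint inhibition can produce multinucleated cells and micronuclei that inflate nuclear counts. With 3 µm steps, run it in 2D and stitch the slices, starting at a stitch threshold of about 0.3. Report cells per imaged gel volume, projected area and elongation, since 3D surface measurements will be crude.

Try the pretrained model on ten varied stacks first. If needed, spend two days correcting 30 to 50 cropped slices across all conditions and fine-tuning. Keep the third for hand-counting cell bodies in separate substacks, aiming for errors under 10% in every group. Watch for merged controls and split giant cells, which both shrink the apparent treatment effect.

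If touching controls remain inseparable, use nuclei as watershed seeds, grouping fragments first, or count manually in randomly sampled subvolumes. Seeding drops cells without a detectable nucleus, so check whether your treated stacks contain any. If so, keep their phalloidin outlines and report their fraction alongside that with fragmented nuclei. StarDist suits oval nuclei but struggles with lobed ones, and I'd pay for Imaris only to inspect difficult stacks or make figures.

Freeze the model and software versions by week four, and have the student run a batch from your written instructions before you hand over.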